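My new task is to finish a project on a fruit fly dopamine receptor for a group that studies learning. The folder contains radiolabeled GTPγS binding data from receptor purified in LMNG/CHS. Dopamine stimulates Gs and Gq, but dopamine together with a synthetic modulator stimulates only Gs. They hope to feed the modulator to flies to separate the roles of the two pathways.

All of this was measured without a membrane. Good Gs activity does not reassure me, because detergent can take away just one response to just one ligand mixture, even with CHS. I don't know whether this insect receptor behaves that way, so I will transfer it into bicelles and remeasure both G proteins with dopamine, modulator, both and neither, judging each against its unliganded bicelle signal. If Gq comes back, the loss was conditional on the environment. I will recommend the modulator as selective only if Gq stays off in lipid and cells.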